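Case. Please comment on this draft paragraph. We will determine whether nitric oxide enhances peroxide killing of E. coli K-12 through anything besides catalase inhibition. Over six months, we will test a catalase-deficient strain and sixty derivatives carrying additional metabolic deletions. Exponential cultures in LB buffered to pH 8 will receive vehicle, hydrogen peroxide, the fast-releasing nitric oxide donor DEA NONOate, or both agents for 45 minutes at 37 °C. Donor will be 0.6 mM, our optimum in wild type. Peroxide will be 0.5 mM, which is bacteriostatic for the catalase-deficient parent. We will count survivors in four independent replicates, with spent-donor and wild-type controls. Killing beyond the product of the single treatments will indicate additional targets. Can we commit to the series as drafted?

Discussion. The series depends on a donor dose optimised in wild type remaining informative without catalase. Peroxide has already been matched to the mutant, so killing by peroxide alone is unlikely to exhaust the assay's range in the parent. Spent donor covers stable breakdown products, and multiplying surviving fractions is a reasonable test of independence. The donor's timing needs closer examination.

DEA NONOate has a half-life of about two minutes at pH 7.4 and 37 °C, lengthening to perhaps eight at pH 8. At roughly 1.5 molecules per donor, 0.6 mM releases 0.9 mM nitric oxide. Dissolved oxygen is only about 0.2 mM, so autoxidation could consume much of it, slowing further removal. Even at 30 minutes, the donor would still supply several micromolar per minute. Nitric oxide could therefore remain abundant through most of the exposure.

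In wild type, that persistence is useful, because catalase must stay inhibited or the peroxide disappears. The mutant gains no such benefit, leaving other effects to compete. Respiratory inhibition can build up reductants that drive iron-dependent DNA damage, and probably saturates at low micromolar nitric oxide or below. However, nitric oxide also binds ferrous iron and intercepts radicals, which can suppress the same damage as its concentration rises. These are known chemical properties, but their balance in this strain is uncertain.

The wild-type optimum could thus protect the mutant, or postpone killing until around the time of plating, while a tenth of the dose might kill strongly. An absence of synergy at 45 minutes would then be misread as evidence that catalase is the only target, and sixty derivatives would be screened with little effect available to lose. The wild-type control would work perfectly and give no warning.

That risk is substantial enough that the series should not be committed as drafted. First spend about a week testing the catalase-deficient parent at 0, 0.02, 0.06, 0.2 and 0.6 mM donor, with and without peroxide, sampling at 15, 45 and 90 minutes. Write the dose and time giving clear, countable synergy into the paragraph.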